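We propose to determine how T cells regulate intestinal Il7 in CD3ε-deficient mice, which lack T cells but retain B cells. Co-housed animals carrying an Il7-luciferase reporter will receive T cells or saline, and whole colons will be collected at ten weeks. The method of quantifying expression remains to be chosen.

**Review:** This treatment may resize the tissue supplying any internal reference, and a shrinking denominator flatters a ratio. The inhibitor CHIR99021, for example, can deplete its target kinase and so inflate the phosphorylated fraction. Here, epithelial loss would remove Il7 and β-actin together, hiding reduced output.

In Rag-deficient hosts, T cells can dim the reporter by reversing epithelial overgrowth, yet raise Il7/β-actin, apparently by consuming IL-7 and relaxing its self-repression. The evidence is mixed, and for this strain it is only a suspicion. Please check by imaging, running qPCR and counting producers in the same colons. Divide the fold change in light by that in producer number; this should agree in direction with qPCR.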